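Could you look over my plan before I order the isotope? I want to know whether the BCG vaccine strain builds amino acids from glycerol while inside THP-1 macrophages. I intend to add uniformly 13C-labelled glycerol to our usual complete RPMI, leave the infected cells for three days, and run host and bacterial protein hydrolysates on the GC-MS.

Your medium risks a false negative. With Listeria in J774A.1 macrophages, just 2.5 mM glucose can prevent glycerol from labelling either partner while cultures remain healthy. Your RPMI has 11 mM.

Grow the cells normally, then wash at infection and supply glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Stop at about six hours to protect the host. This is unproven for your system, so pilot it with and without glucose, checking viability and host labelling. BCG grows slowly, so weak bacterial labelling at six hours would remain inconclusive.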